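What else does your marker pick up? Users of the mouse kidney driver γGT-Cre can find a limb bone free of gene deletion and still have deletion in the spine. That possibly explains bent tails and malformed vertebrae that would otherwise be put down to kidney dysfunction.

Users who sort adult dopamine neurons by Pitx3-eGFP fluorescence also collect neurons that largely lack dopamine machinery. Isolation enriches these, probably because the classical cells survive poorly, and the pooled profile is distorted. Both mistakes come from assuming that a label has only one owner.

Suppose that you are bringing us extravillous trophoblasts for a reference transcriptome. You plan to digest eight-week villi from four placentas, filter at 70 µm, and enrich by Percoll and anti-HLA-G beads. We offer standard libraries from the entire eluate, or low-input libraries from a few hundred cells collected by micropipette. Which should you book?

The first option lets one label vouch for everything in the tube, and pooling hides any unintended passengers. The beads correspond to the driver or reporter, while syncytiotrophoblast corresponds to the spine or the extra neurons. Its fragments would write syncytial hormone expression into your reference. For illustration, if each holds ten cells' worth of RNA, fragments making up 2% of objects would supply about 17% of the RNA. Unlike the genetic cases, this one may involve physical trapping as well as marker recognition, and it can be dealt with by size.

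We recommend the low-input route, because weakly HLA-G-positive, multinucleated fragments reach the eluate even after filtering and Percoll, and a second column may simply recapture them. Keep the eluate on ice and view an aliquot with Hoechst, measuring both populations. Expect fragments of about 25–80 µm with 5–15 nuclei. Spread the rest thinly and collect only the small, mononucleated cells. Check the collection again, wash in cold PBS at 300 × g for 5 minutes, and lyse immediately.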